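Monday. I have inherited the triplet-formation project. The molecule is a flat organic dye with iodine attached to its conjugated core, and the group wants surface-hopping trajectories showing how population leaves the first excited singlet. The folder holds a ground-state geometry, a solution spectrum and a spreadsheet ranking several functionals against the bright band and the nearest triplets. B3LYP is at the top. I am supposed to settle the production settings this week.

What will actually flip the spin? Everything in that spreadsheet is probably ππ*, and those states couple by a few cm⁻¹. For a large coupling, I need two states differing in one orbital pair that involves perpendicular p orbitals on the same iodine. That points to excitations from its in-plane lone pair. These nπ* states may sit 2 eV above S1, but their couplings can reach 1,000 cm⁻¹.

They are also charge-transfer states, which B3LYP can underestimate by more than 1 eV. With mixing going roughly as (coupling/gap)², half the gap means four times the mixing. The ranking therefore omits the states I most need to get right.

First, I will run ADC(2) at the existing geometry for about ten roots of each spin, extending until I see every iodine's nπ* states and the lowest πσ* and nσ* excitations into C–I antibonding orbitals.

Second, I will rerun the candidates, including hybrids with about half exact exchange, such as M06-2X and BHLYP. The triple-zeta basis and iodine pseudopotential stay identical, and the Tamm–Dancoff setting must match production.

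Third, I will pair states by character and list energy, order, coupling and Λ = Σ c_ia² ∫|φ_i||φ_a| dr. Here c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. Below 0.3 suggests charge transfer. I expect 0.15–0.2 for nπ*, in nearly degenerate singlet–triplet pairs, and 0.45–0.75 for ππ*.

Fourth comes the real decision. Anything placing nπ* or σ* far too low is out, and I rank the remainder across both spins. I can tolerate S1 being 0.4 eV high and calculate absorption separately with B3LYP.

Fifth, the trajectories must carry the strongly coupled upper states, with the count taken from my table.

Finally, I will check energies and couplings toward the excited-state minimum, against ADC(2) if affordable, and along out-of-plane bends, which mix iodine character into the low states.

This approach has little validation beyond iodinated BODIPY. Learning whether the functional changes my crossing time would take a second set of trajectories.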